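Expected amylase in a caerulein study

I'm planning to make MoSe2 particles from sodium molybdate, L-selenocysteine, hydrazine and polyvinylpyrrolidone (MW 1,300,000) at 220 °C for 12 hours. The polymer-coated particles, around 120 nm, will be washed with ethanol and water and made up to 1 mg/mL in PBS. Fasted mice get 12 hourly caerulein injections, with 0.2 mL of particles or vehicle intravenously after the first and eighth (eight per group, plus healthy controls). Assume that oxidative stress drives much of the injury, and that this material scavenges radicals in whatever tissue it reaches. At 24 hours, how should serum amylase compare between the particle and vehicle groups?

Serum amylase should be lower with particles than with vehicle, though probably still above the healthy controls. Caerulein injures acinar cells and releases amylase into the blood, so if oxidative stress drives much of that injury, a scavenger given early and again partway through should reduce the release.

What could undo this is clumping in PBS. Salt screens surface charge, and large aggregates would lodge in the lungs or be cleared before reaching the pancreas. However, that mainly threatens particles held apart by charge alone. Yours carry a long, neutral polymer that keeps them apart sterically, works well at physiological salt concentrations and binds at enough points to survive washing. The liver and spleen will still take up much of the dose, but each injection is roughly 8 to 10 mg/kg, and the leaky vessels of an inflamed pancreas should let some through.

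Aggregation is therefore unlikely to change the result. Expect a partial reduction at 24 hours, with vehicle highest, particles intermediate and healthy mice lowest.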